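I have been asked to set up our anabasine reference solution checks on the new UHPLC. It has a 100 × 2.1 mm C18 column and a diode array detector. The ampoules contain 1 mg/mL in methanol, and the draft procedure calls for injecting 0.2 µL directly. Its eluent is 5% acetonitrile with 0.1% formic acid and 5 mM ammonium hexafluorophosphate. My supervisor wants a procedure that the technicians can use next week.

My first instinct is that 0.2 µL cannot matter. This column holds about 0.2 mL of liquid, so the plug is around 0.1% of that. But anabasine is a small, polar base retained by a chaotropic anion, and when that anion is dilute, even this proportion of methanol can distort peaks differently on each run. One attractive chromatogram would tell me little.

I will work in this order.

1. I will raise the salt to 20 mM in the aqueous component, with 0.1% formic acid throughout and 5% acetonitrile, starting at 25 °C.
2. I will dilute the ampoules and calibrants in mobile phase as far as sensitivity allows. These first two changes give me most of my protection.
3. I will keep a smaller injection as a fallback. The 0.5 µL suitable for nicotine at low salt on a 150 × 4.6 mm column scales by column volume to about 0.07 µL here, which our autosampler may not deliver precisely.
4. I will shorten excessive retention with more acetonitrile or heat, leaving the salt alone. From retention and void times I get k = (tR − t0)/t0, and log k should drop about linearly with organic fraction. If I need to model salt concentration C, I will fit k = a + b ln C.
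5. I will superimpose about six runs at the highest concentration, using the actual diluent and volume, and inspect shoulders, widths and tailing alongside areas.
6. If they disagree, I will inject equal loads in methanol and in eluent. Then I will change the volume while holding mass fixed, to tell solvent trouble from overload.
7. I will check any additional peak's UV spectrum against the main peak before labeling it an impurity.

This guidance rests on nicotine and one column brand, with neither the mechanism nor the minimum safe salt level established. My own overlays will decide whether the technicians get this version.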